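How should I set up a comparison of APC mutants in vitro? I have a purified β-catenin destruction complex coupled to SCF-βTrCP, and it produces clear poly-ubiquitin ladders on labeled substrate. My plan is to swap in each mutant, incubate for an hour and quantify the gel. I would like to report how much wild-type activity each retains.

Partially inhibit GSK3 in all the reactions you compare, including wild type and no APC. Try 5 µM CHIR-99021 with 5 mM ATP, quenching at 30 minutes. It sounds like a negative control, but this much competing ATP keeps phosphorylation going. At full speed, AXIN1 alone produces enough ladder to hide differences between mutants. Slowed down, the reaction depends on APC, and you can expect about sixfold stimulation. Evidence for that exact dose is slim, so check 0 to 20 µM yourself. Then subtract the no-APC poly-ubiquitylated fraction throughout and divide each mutant's remainder by wild type's.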